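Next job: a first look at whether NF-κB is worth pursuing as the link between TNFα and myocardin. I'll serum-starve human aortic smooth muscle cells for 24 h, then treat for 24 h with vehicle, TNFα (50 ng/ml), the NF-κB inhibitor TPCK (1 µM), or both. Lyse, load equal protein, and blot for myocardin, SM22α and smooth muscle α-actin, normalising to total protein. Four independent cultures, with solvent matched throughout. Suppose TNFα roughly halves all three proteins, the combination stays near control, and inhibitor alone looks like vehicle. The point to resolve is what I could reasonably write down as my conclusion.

Let's draw the proposed chain: TNFα activates NF-κB, myocardin falls, and its targets SM22α and α-actin follow. Blocking the second step should preserve all three proteins, which is the pattern we are imagining. Now we ask what else could produce it.

Could TPCK simply raise the markers independently, or distort the blots by harming cells? It would need a roughly twofold effect to cancel the TNFα response, yet alone it looks like vehicle. Toxicity is also an unlikely way to return three proteins neatly to control levels, particularly at 1 µM. We can set that aside.

The more substantial question is what TPCK is hitting. It is a reactive chloromethyl ketone that inhibits chymotrypsin-like proteases and modifies protein thiols, including those in the NF-κB pathway. Our dose is also below the tens of micromolar often used for acute blockade, so we cannot assume that NF-κB was fully inhibited. On the other hand, a covalent inhibitor can act cumulatively, especially with little serum to consume it, and a low dose would be more troubling had we seen no rescue. This leaves room for another target and limits our wording, but it does not undermine a decision about whether to follow up.

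We could reasonably write: "In serum-starved human aortic smooth muscle cells, TNFα reduced myocardin, SM22α and α-actin protein by about half. This was largely prevented by 1 µM TPCK, which had no evident effect alone, consistent with NF-κB involvement." That makes NF-κB worth pursuing. We have not yet shown that it is required, that it acts directly on myocardin, or that myocardin loss causes the other two changes. Next we would check that this dose reduces TNFα-driven p65 nuclear entry or reporter activity, and repeat the rescue with p65 knockdown or an IκBα super-repressor.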